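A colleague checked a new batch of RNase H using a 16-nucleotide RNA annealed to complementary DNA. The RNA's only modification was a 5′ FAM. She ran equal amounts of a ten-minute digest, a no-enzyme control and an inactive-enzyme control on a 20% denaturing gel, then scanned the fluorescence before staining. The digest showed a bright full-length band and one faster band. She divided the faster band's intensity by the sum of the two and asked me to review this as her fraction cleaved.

Her calculation is appropriate for this substrate.

The point to check is whether a mole of intact RNA and a mole of product give the same signal. That becomes a concern when a probe carries both FAM and a quencher such as BHQ1. During denaturing electrophoresis, BHQ1 can lose most of its quenching, probably through chemical modification, leaving intact probe more than half as bright as product. Such probes need a brightness factor measured in the gel, because one borrowed from solution readings or FRET distances can greatly underestimate cleavage.

Her RNA has no quencher. Each intact molecule carries one FAM, as does each visible fragment, so the bands can be compared directly. She can finish in the usual way:

1. Locate the intact RNA using the two control lanes, and confirm that the faster band depends on active enzyme.
2. Check that neither band saturates the detector in the unstained scan.
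3. Draw a box around each band and subtract the local background. Call the full-length intensity S and the product intensity P.
4. Calculate the fraction cleaved as P/(P + S). The other fragment is unlabeled and does not enter the calculation.
5. Apply the same calculation to the controls, so that any breakdown unrelated to the enzyme is reported alongside the result.
6. Confirm that P + S is similar across the equally loaded lanes. A shortfall in the digest would prompt a look at loading or at small fragments running off the gel.

The bright upper band simply represents RNA that remained uncut after ten minutes. Provided these routine checks pass, she should record the value she calculated, together with the enzyme concentration and reaction conditions. No quenching correction is needed.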